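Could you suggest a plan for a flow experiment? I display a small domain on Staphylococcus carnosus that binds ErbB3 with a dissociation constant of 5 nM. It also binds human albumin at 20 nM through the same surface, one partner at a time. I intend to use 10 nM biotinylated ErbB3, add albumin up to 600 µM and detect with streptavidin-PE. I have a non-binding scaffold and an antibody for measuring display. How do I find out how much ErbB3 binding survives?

Your domain binds albumin tightly and cannot hold both partners at once, so an ordinary competition experiment will answer this.

High albumin complicates such assays when a protein keeps binding its target at hundreds of micromolar albumin. Its signal can then rise while negatives stay flat, and an unrelated binder of the same target is needed to establish the baseline. Your domain should lose its target long before that range, leaving essentially no signal to enhance.

1. Predict the curve from occupancy = T/[T + Kt(1 + A/Ka)]. T and A are free ErbB3 and albumin, and Kt and Ka are their dissociation constants. Occupancy starts at about two thirds and halves at A = Ka(1 + T/Kt), or 60 nM. At 600 µM it is below 0.01%.

2. Prepare zero albumin, a threefold series from 1 nM to about 7 µM, and a 600 µM endpoint, each with 10 nM ErbB3. Use buffer without BSA, and keep cell numbers low enough to avoid depleting either partner.

3. Confirm that the display tag does not bind albumin. Incubate replicate samples of your clone and the non-binding scaffold in each mixture until they reach equilibrium.

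4. Wash cold, stain on ice with streptavidin-PE and the display antibody, wash again and read promptly.

5. Subtract the scaffold background, divide by display level and express each value as a fraction of the albumin-free value.

6. Fit a falling competition curve and compare its midpoint with the predicted 60 nM. If they differ substantially, check the concentrations, equilibration time and input constants.

Read the decline directly as competition. If the endpoint matches background, report that ErbB3 binding is undetectable with 10 nM target in physiological albumin.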